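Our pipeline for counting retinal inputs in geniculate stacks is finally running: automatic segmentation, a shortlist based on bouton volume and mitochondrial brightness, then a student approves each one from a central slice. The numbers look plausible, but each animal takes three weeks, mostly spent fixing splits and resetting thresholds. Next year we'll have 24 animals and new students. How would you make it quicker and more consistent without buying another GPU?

I would stop correcting whole stacks and estimate the count from a random sample. Your bottleneck is human time, and with 24 animals, biological variation will probably outweigh the precision gained by exhaustive proofreading.

Place counting boxes on a systematic grid with a random start, aiming for 150 to 200 retinal boutons per animal across at least 15 boxes. Use disector exclusion rules so that large boutons aren't favoured. Students can then mark each bouton once without repairing its outline. Have them inspect everything in each box, because approving a shortlist never reveals what it missed, and split or small retinal boutons are especially likely to fail your volume cutoff.

To stop resetting thresholds, normalise intensity across slices and stacks, and express mitochondrial brightness relative to nearby relay cell dendritic mitochondria. Choose one permissive setting using three or four finished animals, test it on another, and freeze it. If that transfers poorly, train a random forest on your existing approvals and rejections, which takes minutes on a CPU.

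Replace the central slice with a scrollable stack spanning the bouton, since one plane can miss both the mitochondria and the synapses. Interneuron dendritic terminals (F2 boutons) can match retinal boutons in volume and have pale mitochondria, so reject candidates that receive a synapse or arise from a dendrite. The resemblance may not hold in every preparation, so recheck about 100 old approvals before trusting them as training labels.

Give students single keys for yes, no, F2 and unsure. Before starting, each should reach about 90% agreement on an expert-scored set of 100 to 200 examples, including F2 boutons. Keep them blind to group, spread each person's work across groups, and double-score 10% to catch drift.

If you need bouton volumes, repair only the sampled boutons. If by inputs you mean distinct axons per cell, tracing remains necessary, so restrict it to a few randomly chosen cells. In either case, try slightly more aggressive agglomeration on the saved predictions, checking for false merges.

Before switching, time the new procedure on two completed animals and compare the estimates. Agreement within roughly 10 to 15% is reasonable at this sample size. If the new counts are consistently higher, look first for boutons that the old shortlist discarded. If lower, look for F2 boutons previously approved as retinal.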